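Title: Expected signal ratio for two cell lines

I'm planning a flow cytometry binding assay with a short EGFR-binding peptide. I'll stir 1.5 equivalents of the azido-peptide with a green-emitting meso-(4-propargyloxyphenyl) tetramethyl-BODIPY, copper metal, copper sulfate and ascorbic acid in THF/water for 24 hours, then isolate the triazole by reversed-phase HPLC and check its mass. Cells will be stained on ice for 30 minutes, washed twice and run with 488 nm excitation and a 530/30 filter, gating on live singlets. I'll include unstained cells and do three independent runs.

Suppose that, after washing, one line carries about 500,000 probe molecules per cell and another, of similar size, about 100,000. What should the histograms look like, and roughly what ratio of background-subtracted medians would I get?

Each cell's signal is its autofluorescence plus the number of bound probes multiplied by the detected brightness per probe. This kind of tetramethyl-BODIPY absorbs near 500 nm and emits near 510 nm, so the 488 nm laser excites it well and the 530/30 filter collects a useful part of its emission.

Could forming the triazole move the spectrum out of that window? It would have to alter the conjugated system of the dye. The flanking methyl groups hold the meso-phenyl ring nearly perpendicular to the core, and an OCH2 spacer further separates that ring from the triazole. Any shift should be a few nanometres at most. Both lines also receive the same conjugate, so a small change in detected brightness cancels in the ratio.

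Around 100,000 bright fluorophores per cell should be readily detectable above typical green autofluorescence. On a logarithmic axis, expect one roughly bell-shaped peak per line, each to the right of its unstained control. The stained peaks will be up to about 0.7 of a decade apart, with tails that may overlap depending on cell-to-cell variation. The raw medians will differ by somewhat less than fivefold, because autofluorescence adds to both.

After subtracting each line's own unstained median, with the same detector settings throughout, you should get **a ratio of about 5:1**.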